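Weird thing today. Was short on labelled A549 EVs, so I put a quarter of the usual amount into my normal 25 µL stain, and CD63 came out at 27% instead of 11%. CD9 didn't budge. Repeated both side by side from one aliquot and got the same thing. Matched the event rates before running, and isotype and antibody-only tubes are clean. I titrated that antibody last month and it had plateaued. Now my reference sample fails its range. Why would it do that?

Most likely your usual stain under-labels CD63. It can stain poorly with many EVs in a small volume while CD9 is unaffected, so with fewer EVs, more dim vesicles cross the gate. Whether that reflects crowding or antibody per vesicle is unsettled. Last month's plateau doesn't prove complete labelling, because raising the antibody concentration in a small volume may not help. A richer prep or ageing antibody could also have moved it.

The other candidate is background. To match event rates you probably diluted the low-input tube four times less, leaving four times more free antibody at acquisition. Your clean controls largely exclude this if they were run at that same dilution.

To check, repeat both conditions alongside the usual input in 100 µL and an eighth of the input in 25 µL, all at your normal antibody concentration with matched controls. If both new tubes reach about 27%, your usual stain was undercounting. If they go higher, you haven't reached saturation yet. If the whole negative population shifts up, suspect free antibody and remove it by SEC. If extra volume does nothing at the usual input, try a fresh vial and compare the two inputs at identical final dilutions to check for coincidence.

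Your reference is probably fine, since its range only applies under the original staining conditions. Use those for comparisons with old data. For future work, fix the particle number and volume where fewer EVs, more volume and more antibody all fail to raise the percentage, and reset the range there.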